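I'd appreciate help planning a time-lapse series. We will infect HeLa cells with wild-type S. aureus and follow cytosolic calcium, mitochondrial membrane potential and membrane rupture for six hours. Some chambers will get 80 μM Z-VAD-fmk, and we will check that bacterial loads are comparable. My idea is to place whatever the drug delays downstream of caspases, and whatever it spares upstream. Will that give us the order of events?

What catches my eye is that every arrow through caspases rests on Z-VAD-fmk, in cells containing S. aureus. This organism secretes staphopain A, which speeds HeLa cell death, and the drug inhibits the purified protease. Your dose partly protects HeLa cells against a strain making a large excess of it, probably in part by direct inhibition. That action remains unconfirmed within cells or with wild-type bacteria, but if it occurs, calcium and mitochondrial changes could be delayed without any caspase involvement.

1. Put your main effort into a drug-free comparison. Try imaging infected caspase-deficient cells alongside the parental line. Ask whether they rupture less, then which earlier events are delayed or absent. A caspase sensor firing first establishes timing without establishing necessity.

2. Label events that the compound delays "Z-VAD-fmk-sensitive", even at comparable loads. Loss of staphopain A can remove roughly 80–90% of a strain's six-hour HeLa lysis with no evident change in invasion or intracellular numbers. Killing catches up by ten hours, so your window falls just where the protease matters.

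3. Test 80 μM on the enzyme. Mix 200 ng purified staphopain A with 200 μM Z-Leu-Leu-Glu-AMC in 200 μl of 0.1 M sodium phosphate, pH 7.4, containing 1.25 mM EDTA and 2 mm fresh DTT. Set up vehicle, E-64 and Z-VAD-fmk reactions, plus a blank without enzyme. Leave them for 22 hours at 37°C, excite at 345 nm, read at 445 nm and subtract the blank. Trust the plate only if there is activity and E-64 suppresses it.

4. Word the legend accordingly. If Z-VAD-fmk cuts the signal, say that protection could reflect a host or bacterial target. If the signal holds, staphopain A becomes unlikely at this dose, and you still need controls for unintended host targets.

Order the calcium and mitochondrial events from your untreated movies, and draw an arrow through caspases only where the deficient cells show they are needed.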